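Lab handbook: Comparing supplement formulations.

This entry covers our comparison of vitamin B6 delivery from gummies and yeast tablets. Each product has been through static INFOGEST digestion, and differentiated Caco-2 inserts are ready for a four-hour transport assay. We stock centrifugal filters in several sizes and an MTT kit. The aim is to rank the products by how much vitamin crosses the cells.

1. Filter clarified digests at 3 kDa. Enzyme removal at 10 kDa still leaves monolayers leaky at 1:10, often with normal MTT, which can inflate transport.
2. Dilute 1:10, since barriers generally tolerate this. Use 1:5 only for products that pass at that strength.
3. Record transepithelial electrical resistance before and after exposure to detect leaks. Divide each after/before ratio by that of medium-only wells.
4. Dilute further unless resistance and viability both reach 80% of control.
5. Pilot every formulation, because evidence is limited and other laboratories' experience is mixed.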